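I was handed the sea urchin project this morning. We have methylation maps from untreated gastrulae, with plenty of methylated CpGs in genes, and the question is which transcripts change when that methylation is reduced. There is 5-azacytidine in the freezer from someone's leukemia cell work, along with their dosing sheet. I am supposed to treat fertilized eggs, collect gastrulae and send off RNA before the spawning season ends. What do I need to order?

I need more compounds, because cytidine analogs are unpredictable in invertebrate embryos. That freezer stock could wreck gastrulation while leaving methylation intact. I'll try it alongside GSK-3484862 (5 µM), zebularine (10–100 µM) and matched solvent, then read methylation by shallow enzymatic methyl sequencing in at least three crosses. I'll keep the lowest dose giving a repeatable drop and properly patterned gastrulae. The drop may be just a few percent, so I'll budget 8(s/d)² + 2 crosses, taking d and s as the mean and standard deviation of my control-minus-treated differences.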